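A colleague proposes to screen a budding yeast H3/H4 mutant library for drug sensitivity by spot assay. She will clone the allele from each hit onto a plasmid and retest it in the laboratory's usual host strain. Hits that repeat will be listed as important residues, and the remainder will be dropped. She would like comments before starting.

The plasmid retest should not decide what stays. Several such alleles keep strong sensitivities on plasmids in a new host, but sensitivity can also vanish, and other alleles grow worse. It is not known whether library or plasmid strains are more faithful, so she could discard real effects.

She should integrate mutant and wild-type cassettes in parallel into a verified haploid, compare several independent, sequence-checked integrants with that control, and test linkage between phenotype and allele in a cross. I recommend approving the screen with this as its confirmation step.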